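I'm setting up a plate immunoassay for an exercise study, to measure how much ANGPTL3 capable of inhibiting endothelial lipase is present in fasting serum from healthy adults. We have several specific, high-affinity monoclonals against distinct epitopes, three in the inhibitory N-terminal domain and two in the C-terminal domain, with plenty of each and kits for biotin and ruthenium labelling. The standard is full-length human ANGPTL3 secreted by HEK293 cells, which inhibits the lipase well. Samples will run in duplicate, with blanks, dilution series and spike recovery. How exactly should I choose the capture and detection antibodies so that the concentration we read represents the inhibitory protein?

What must a molecule have to count? The N-terminal domain inhibits endothelial lipase, and it stays active after cleavage removes the C-terminal domain. Any pair using a C-terminal antibody would miss that active fragment. So I start with the three N-terminal antibodies.

Would two different ones do? That is the usual sandwich, but it only proves that two epitopes are present. The N-terminal coiled coil also assembles ANGPTL3 into trimers and larger forms, and I expect inhibition to depend on that assembly. Two different antibodies would count a lone chain too. I don't know how much unassembled protein your sera contain, so I can't assume it is negligible.

Would the controls expose this? Probably not. An active standard says nothing about the state of the serum protein. Inactive chains could dilute in parallel and leave spike recovery perfect.

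Can the antibodies report assembly as well? Yes. A single chain carries each epitope once. If the capture antibody occupies it, the same antibody can only bind again on a partner chain. That format should read oligomers, whether cleaved or full length, and ignore monomers.

What else could give signal? Complexes with ANGPTL8 may register, but they should be a minor share in fasting serum. Heterophilic antibodies can bridge the reagents, though ordinary blocking diluent should handle that. Could the standard itself mislead me? It inhibits well, so it probably contains plenty of oligomer, but its total mass may include other forms.

I would use the same N-terminal monoclonal on both sides, with one aliquot biotinylated for capture and another ruthenium labelled for detection. Choose among the three by running size exclusion fractions of the standard and pooled serum. Keep the one whose signal best follows lipase inhibition and ignores monomer. Then calibrate against the active oligomer fraction and report equivalents of that standard. I am fairly confident this will track inhibitory protein better than a conventional pair, although it remains a structural proxy for activity.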